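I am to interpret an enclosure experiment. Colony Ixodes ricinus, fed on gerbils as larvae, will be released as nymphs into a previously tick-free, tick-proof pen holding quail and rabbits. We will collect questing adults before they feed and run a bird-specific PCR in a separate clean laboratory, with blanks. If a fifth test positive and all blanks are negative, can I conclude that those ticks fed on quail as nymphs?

Contamination is the obvious worry, but separate handling and negative blanks would reasonably put that aside.

More interesting is that I am attributing a long-lived residue to the latest event, when an earlier one might have supplied it. In wild adults, larval host DNA can outlast two molts and appear alone, falsely suggesting a nymphal host. Laboratories report mixed results, so with wild ticks I would check that.

For it to mislead me here, the larvae would need to have drunk bird blood. Mine will all have had gerbil, which this assay doesn't detect, and the pen has no other ticks. So yes, I will assign the positives to nymphal meals on quail, and report that at least a fifth of the recovered adults fed on them.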